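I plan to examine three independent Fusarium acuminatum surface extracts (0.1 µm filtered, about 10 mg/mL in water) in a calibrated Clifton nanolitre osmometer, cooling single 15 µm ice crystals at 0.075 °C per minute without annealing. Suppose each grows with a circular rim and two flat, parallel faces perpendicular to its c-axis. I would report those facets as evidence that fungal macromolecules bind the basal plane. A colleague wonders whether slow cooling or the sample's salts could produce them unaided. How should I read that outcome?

The reading depends on what ice does without any binding molecule. Near the melting point, its basal faces are molecularly smooth and advance slowly because each new layer must be nucleated. The surfaces around the edge are rough and add water readily in all directions. At slight supercooling, ice in pure water therefore grows as a circular disc with two flat faces perpendicular to the c-axis, exactly the shape proposed.

Slow cooling at 0.075 °C per minute keeps the crystal in this regime, so that part of the colleague's concern holds. Salts matter less. Even if all 10 mg/mL were sodium chloride, the melting point would fall by only about 0.6 °C, and the disc habit would persist. Salt is not needed to explain the faces, and desalting would not remove them. Agreement among three extracts would not help, because all three would reproduce the normal habit of ice.

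The outcome should be reported as ordinary disc growth, with no evidence of specific ice shaping under these conditions. It neither demonstrates nor excludes basal binding. Water and an osmolality-matched solution, run with the same crystal size and ramp, should give the same discs. Evidence for binding would require a departure from those controls, such as a thermal hysteresis gap, hexagonal or other non-basal facets, or measurably slower growth along the c-axis. Holding crystals just below their melting point for several minutes before cooling would give slow binders time to adsorb. Assigning the basal plane specifically would best be done by locating labelled, purified material on an oriented single crystal.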